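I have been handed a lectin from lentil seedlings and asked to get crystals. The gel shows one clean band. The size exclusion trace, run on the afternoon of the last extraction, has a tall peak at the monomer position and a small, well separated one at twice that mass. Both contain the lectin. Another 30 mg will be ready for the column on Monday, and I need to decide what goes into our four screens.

My instinct is to take the tall peak, but height says nothing about which form crystallizes. Two resolved peaks mean any exchange is slow, so a same-day trace could be far from equilibrium. That scarce dimer might be the main species by Thursday.

So I'll hold back 12 mg at 4 °C, at several mg/mL because dilution favours monomer. The rest gets separated and screened on Monday. Each day I'll inject an identical sample of the reserve and calculate dimer area over monomer plus dimer area. I'll allow at least three days, stopping early if the void peak grows or recovery drops. Reducing and nonreducing gels should reveal clipping or disulfides.

At the plateau I'll fractionate again, discard the valley, and immediately set all four screens with each species at equal mg/mL and temperature. Leftovers get flash-frozen.

What if reruns show each pool regenerating the other? I mustn't take that as permission to combine them. Possibly only one will crystallize, and only while fresh. The evidence for that is thin, so I'll label trays with species and hours since elution and see for myself.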